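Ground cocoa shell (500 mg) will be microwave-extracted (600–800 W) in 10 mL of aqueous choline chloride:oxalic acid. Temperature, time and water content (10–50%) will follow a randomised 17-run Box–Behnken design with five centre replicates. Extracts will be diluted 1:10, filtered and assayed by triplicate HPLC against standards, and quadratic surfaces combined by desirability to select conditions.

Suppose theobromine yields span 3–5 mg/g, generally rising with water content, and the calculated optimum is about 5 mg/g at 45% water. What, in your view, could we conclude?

The design suits the question. With three factors, twelve edge points and five centre replicates are enough to fit the ten coefficients of a quadratic model, estimate pure error and test lack of fit. Randomisation protects against drift. The centre replicates measure the repeatability of the extraction, while the triplicate HPLC measurements describe that of the assay.

The amounts are also sensible. Yields of 3–5 mg/g correspond to 150–250 µg/mL in the extract, or 15–25 µg/mL after dilution, comfortably measurable by HPLC. The trend has a straightforward physical explanation: choline chloride:oxalic acid is viscous, and water thins it, improving wetting of the powder and diffusion out of it.

One might wonder whether water merely changes how the mixture absorbs microwaves, so that an apparent solvent effect is really a heating effect. For that to explain the trend, wetter mixtures would have to run substantially hotter at the same setting. Here, however, temperature is itself a controlled factor, varied independently of water content. Differences in absorption should mainly affect the warm-up, which for 10 mL at 600–800 W is brief, and are unlikely to account for a rise of about two-thirds in yield.

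The optimum lies inside the tested range, though near its upper end, and is best read as a favourable region around 40–50% water. As usual, it is a model prediction, to be confirmed by extraction at the selected settings.

Given a satisfactory fit, we could conclude that adding water improves theobromine extraction with this solvent over most of the range studied, and that about 45% water, at the selected temperature and time, is a sound operating choice, expected to yield roughly 5 mg per gram of shell.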